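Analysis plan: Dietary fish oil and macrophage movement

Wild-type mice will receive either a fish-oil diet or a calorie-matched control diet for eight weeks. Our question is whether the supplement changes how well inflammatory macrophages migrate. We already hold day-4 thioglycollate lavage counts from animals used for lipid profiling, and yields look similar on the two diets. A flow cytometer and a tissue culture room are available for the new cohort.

Rationale. Similar yields cannot settle this question. At steady state, cell number equals influx divided by the per-cell loss rate, so a diet that halved both would appear inert. Such cancellation is plausible but unproven. We will therefore measure provoked exit and movement in culture.

Pilot. We will proceed only if our lipopolysaccharide (LPS) lot clearly reduces macrophage recovery in control-fed mice. For 80% power, each arm needs about 32s²/(ln Q)² animals, where s is the standard deviation of natural-log counts and Q is the between-diet retention ratio to be detected. For s = 0.3 and Q = 1.7, that is about ten, before allowing for cage effects. Equivalence margins for both assays will be fixed at this stage.

Exit assay. Mice will receive 1 mL of 4% thioglycollate intraperitoneally. On day 4, each diet group will be randomized to intraperitoneal LPS, 1.25 µg in 250 µL, or PBS. After four hours, we will lavage and obtain absolute numbers of live F4/80-positive macrophages, with eosinophils removed from the gate.

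Estimation. Retention, R, is the geometric mean after LPS divided by that after PBS, and apparent efflux is 1 − R. We will model log counts using diet, treatment, and their interaction, accounting for cage. The exponentiated interaction estimates Q = fish-oil R / control R. Values exceeding 1 suggest slower exit. Significance within just one diet will not count as a difference.

Transwell assay. This will proceed regardless of the counts. Using about six LPS-unexposed mice per diet, we will seed 100,000 macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 below. Underside counts at 18 hours will be compared separately for each condition, because baseline normalization can erase general slowness.

Interpretation. Migration is altered if Q's confidence interval excludes 1 and the transwell agrees. It is unchanged under these conditions only if both assays' intervals lie inside the margins. Other outcomes are inconclusive or assay-specific. Because diet could affect survival or LPS sensing, disagreement will prompt viability and cytokine measurements.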